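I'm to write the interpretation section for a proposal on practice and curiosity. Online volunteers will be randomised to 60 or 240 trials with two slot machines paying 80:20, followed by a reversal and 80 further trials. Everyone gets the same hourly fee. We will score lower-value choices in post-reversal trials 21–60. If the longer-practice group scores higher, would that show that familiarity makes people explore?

Our groups will differ in a way that could reach the score without touching curiosity. Such a side route makes whoever has more of the incidental trait appear to have more of the interesting one. Biochemists detecting protein by the slowed rotation of a fluorescent probe get a signal from nucleic acids alone, probably because the sample is more viscous.

For us, four times the practice could build a stronger habit. That would push the result exactly the way we hope, and we'd announce boredom-driven searching in people who were simply carrying on.

I'll write that a higher score would be ambiguous. The machine with the lower value after reversal is ordinarily the previous favourite. Skipping 20 trials gives values time to update, but habit can linger for dozens more. I'll propose identifying each person's favourite from pre-reversal choices, then comparing lower-value rates on the plateau just before reversal. A general rise in exploration should appear there as well. If the excess consists only of later runs on the old machine despite losses, we should offer habit or slow relearning as the explanation.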